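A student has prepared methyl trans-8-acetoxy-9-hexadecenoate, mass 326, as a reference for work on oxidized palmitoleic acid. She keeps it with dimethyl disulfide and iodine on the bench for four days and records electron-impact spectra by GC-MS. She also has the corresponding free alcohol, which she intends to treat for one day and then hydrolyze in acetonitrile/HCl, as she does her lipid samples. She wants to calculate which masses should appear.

Because the acetate adjoins the double bond, it can leave, probably forming a cation spanning C8–C10. Sulfur captures either end, so two unsaturated thioethers dominate, and simply adding 94 predicts the wrong product.

Losing acetoxy (59) and gaining methylthio (47) gives 326 − 12 = 314. Cleavage beside the sulfur-bearing carbon leaves the sulfur-containing unit (86) with either flank (85 or 143), giving 171 and 229. Further addition, giving 408, remains minor after four days.

The free alcohol mainly adds normally, but acid hydrolysis destroys its adduct, again leaving mostly thioethers.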